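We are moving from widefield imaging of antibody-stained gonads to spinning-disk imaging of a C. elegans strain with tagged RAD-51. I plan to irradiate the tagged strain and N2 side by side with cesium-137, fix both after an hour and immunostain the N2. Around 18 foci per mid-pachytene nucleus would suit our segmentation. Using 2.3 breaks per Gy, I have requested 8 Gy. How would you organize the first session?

Make it a dose series, with about 19 Gy as your provisional answer. At 8 Gy, N2 will probably show only 10 or 11 foci, endogenous ones included. Wild-type nuclei add approximately 0.7 per Gy by one hour, so your break figure is about three times too generous for predicting foci. Useful anchors are 12 foci for 10 Gy and 25 for 30 Gy, and between them your estimate is (18 − 5) / 0.7.

Those anchors come from a single laboratory, and others have had mixed results. Both the tag and the microscope could also move the curve, so check each strain separately.

Expose both to 0, 10, 20, 30 and 45 Gy. Collect stacks at 0.2 micrometer spacing from six or more gonads per strain and dose, spread over two biological replicates. Deconvolve, discard apoptotic nuclei, and score merged tracks as length divided by mean single-focus diameter. Find where each curve crosses 18, then validate with separately grown animals.

If the tag is dim, improve detection before adding radiation. Chromosomal placement stays roughly normal through 30 Gy, but the enrichment in the outer thirds is largely gone by 60 Gy.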